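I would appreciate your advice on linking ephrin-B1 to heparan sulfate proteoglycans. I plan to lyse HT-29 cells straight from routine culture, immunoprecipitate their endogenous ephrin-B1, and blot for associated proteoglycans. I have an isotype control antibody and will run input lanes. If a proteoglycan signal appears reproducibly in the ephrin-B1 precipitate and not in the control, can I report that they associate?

A hasty verdict would write off your band as a transfection artifact, simply because it connects ephrin-B1 with heparan sulfate. That problem arises when HEK293T cells are transfected with polyethylenimine (PEI) and stained for surface heparan sulfate. PEI lowers the staining, and ephrin-B1 then looks high beside matched controls without having to exceed the normal level.

Your cells come straight from routine culture and make their own ephrin-B1. They never encounter PEI, so it can neither remove proteoglycans from their surface nor hide the chains. Proteoglycans co-precipitate with ephrin-B1 in the absence of PEI, including with the endogenous protein in HT-29 cells.

Carry out the experiment as you describe it. Divide the lysate equally between the ephrin-B1 antibody and the isotype control, capture and wash the complexes, and blot the eluates beside the input. Expect proteoglycan in the ephrin-B1 lane. With that signal and a clean control lane, report that the proteoglycan associates with endogenous ephrin-B1 by co-precipitation.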